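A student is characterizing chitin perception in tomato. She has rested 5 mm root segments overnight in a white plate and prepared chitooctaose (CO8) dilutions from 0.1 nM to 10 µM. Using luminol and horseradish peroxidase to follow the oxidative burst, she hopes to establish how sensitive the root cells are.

Run the dilutions with and without 1 mM acetazolamide, supplying it for 30 minutes beforehand and again together with CO8. Match solvent and pH throughout.

**Why might CO8 alone give the wrong answer?**

Root chitinases cut it into weaker elicitors, so cells experience less than the pipetted dose. Medicago roots can remove about half in 10 minutes. Acetazolamide slows that loss and strengthens their burst. It must stay during exposure because even rinsed tissue can release more enzyme.

**How should she analyze the plate?**

She should subtract each series' own no-CO8 blank and fit response = bottom + (top − bottom)/(1 + (EC50/dose)^h), where h sets the steepness, allowing different maxima. Both EC50 values belong in her report. The protected one should lie nearer the cells' sensitivity, though some breakdown continues.

**What needs confirming in tomato?**

The loss rate may differ, and the size of any EC50 shift is unknown. She should follow CO8 in both baths by MALDI-TOF mass spectrometry, dropping the inhibitor if unprotected loss is negligible. Testing acetazolamide with flg22 and with tissue-free peroxide luminescence helps expose unrelated effects.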